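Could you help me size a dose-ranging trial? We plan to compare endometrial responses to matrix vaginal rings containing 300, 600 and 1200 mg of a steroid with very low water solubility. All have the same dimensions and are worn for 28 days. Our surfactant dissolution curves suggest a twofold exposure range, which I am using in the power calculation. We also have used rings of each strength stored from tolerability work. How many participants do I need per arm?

First establish that your arms deliver different doses. Vaginal fluid is so limited that it may saturate despite ongoing uptake, making delivery plateau while surfactant curves still diverge.

Check for overlapping release in aqueous medium. That only suggests a ceiling, and the supporting evidence is slim, so assay your stored rings. For each strength, divide its fitted sink rates by its own (1 + γ), chosen to match initial minus residual drug. Base exposure and power on those calibrated curves. If delivery is flat, add lower loadings, because recruiting more participants cannot separate equal doses.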